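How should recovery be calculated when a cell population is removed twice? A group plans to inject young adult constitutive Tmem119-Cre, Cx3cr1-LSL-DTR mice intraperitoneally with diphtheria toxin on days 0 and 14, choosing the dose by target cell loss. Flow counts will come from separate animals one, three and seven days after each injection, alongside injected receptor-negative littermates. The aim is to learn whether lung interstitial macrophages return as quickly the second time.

Each count reflects the cells that survived plus the net number gained since. The dose therefore needs to produce a clear initial drop in the population being followed.

If that population were microglia, dosing by target loss would bring a complication, because 500 ng reduces them together with lung interstitial macrophages and some lung monocytes. Here the interstitial macrophages are themselves the subject. A 50 ng dose depletes them within a day, spares microglia, and depletes them again when repeated on day 14. Ordinary titration serves this purpose.

Let N(t) be the mean number of CD11b-positive, CD64-positive interstitial macrophages t days after an injection, excluding CD11c-high alveolar cells. Let C(t) be the matching littermate mean. Relative abundance is R(t) = N(t)/C(t).

The gap opened by the toxin is 1 − R(1), and the amount regained is R(t) − R(1). The fraction refilled is therefore:

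F(t) = [R(t) − R(1)] / [1 − R(1)].

Use each round's own day 1 value, so that unequal depletion is accounted for. Give 50 ng both times and compare the two refilling curves.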